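Picture a person with five copies of a gene, one carrying a variant just where a PCR primer should bind. That copy fails to amplify, and the assay reports four. Repeat it and you get four again, a tidy whole number with nothing to arouse suspicion.

Now picture cloning a collection of very strong promoters in bacteria. Many never yield colonies, possibly because their activity harms the cell or plasmid, so the survivors understate how strong a promoter can be. Both methods copy a mixture, and both undercount the members that copy poorly.

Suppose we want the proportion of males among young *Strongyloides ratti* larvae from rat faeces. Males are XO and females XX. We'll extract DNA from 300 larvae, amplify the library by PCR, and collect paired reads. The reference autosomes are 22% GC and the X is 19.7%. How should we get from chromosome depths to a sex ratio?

Notice that copying again stands between the sample and the count, so a difference in recovery will look like a difference in abundance. The X could be our missed gene copy or our lost promoter. And because males carry only one X, any loss would make us overestimate them.

The analogies can't tell us the size. For that you need to know that amplified XX larvae can give an X:autosome ratio near 0.68, probably because PCR penalises the AT-richer X. Assume that females give 1, and you invent 64% males. Laboratories don't all agree, so test your own protocol.

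There is no single faulty primer site to avoid here, so we calibrate. Prepare replicate libraries from infective larvae, which are all female. Keep DNA input, polymerase, cycle number, platform and mapping filters the same as the pool's. Call their ratio b and the pool's R. With equal DNA per larva, your male fraction is 2(1 − R/b).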